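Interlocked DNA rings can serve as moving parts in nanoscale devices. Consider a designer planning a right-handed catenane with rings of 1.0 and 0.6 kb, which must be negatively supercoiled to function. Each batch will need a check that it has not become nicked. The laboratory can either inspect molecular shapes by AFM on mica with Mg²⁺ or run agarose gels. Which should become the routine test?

A closed DNA ring can exchange writhe for twist as it adsorbs, so its outline on mica need not reveal its supercoiling in solution. A gel with standards avoids adsorption and is the better routine test.

Shape can even point the wrong way. Small four-node catenanes made by Xer recombination can appear more open when negatively supercoiled, and more clustered when nicked, after Mg²⁺ deposition. For a differently built device, this is a risk to check.

To qualify AFM, divide one supercoiled batch, nick one portion and take the other through the same treatment without enzyme. Use the same cleanup and confirm both states electrophoretically. Mount and scan them under identical conditions, at 0.5–1 nm per pixel. With identities concealed, classify roughly 100 molecules of each from three depositions, counting those too tangled to trace.

If the supercoiled portion is clearly more compact, the conventional reading is usable for that device and protocol. If it is equally open or more so, accept or reject batches by gel.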